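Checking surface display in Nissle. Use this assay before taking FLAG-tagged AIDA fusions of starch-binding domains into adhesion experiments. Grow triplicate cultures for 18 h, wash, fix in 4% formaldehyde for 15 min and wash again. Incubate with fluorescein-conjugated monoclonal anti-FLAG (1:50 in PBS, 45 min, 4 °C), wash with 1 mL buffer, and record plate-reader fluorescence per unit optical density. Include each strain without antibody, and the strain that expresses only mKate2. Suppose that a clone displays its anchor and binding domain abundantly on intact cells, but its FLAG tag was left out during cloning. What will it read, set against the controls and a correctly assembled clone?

The tagless clone should read at background, close to the antibody-treated mKate2-only strain and well below a correctly assembled clone. The assay detects accessible FLAG, so abundant display gives no specific signal without it.

The reading could rise if the antibody stuck to the anchor or binding domain, but this would need enough affinity to survive washing. A monoclonal anti-FLAG recognizes a short, distinctive peptide that neither part is expected to mimic. Starch-binding domains recognize α-linked glucose chains, which the antibody's glycans do not provide. Weak general sticking and carryover from the single wash should affect the mKate2-only cells about equally, so both strains may sit a little above their no-antibody readings.

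Expect fluorescence per unit optical density to match the stained negative control within replicate scatter, with only the correct clone standing clearly above it. The tagless clone will be scored as non-displaying even though its domain is on the surface. Sequence across the tag of any negative clone before concluding that export failed.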